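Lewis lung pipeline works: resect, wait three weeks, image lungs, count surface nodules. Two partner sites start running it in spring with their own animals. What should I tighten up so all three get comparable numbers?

I'd tighten the cell stock, the tumour size at resection and the nodule counting first, then have all three sites run a small qualifying cohort before any real study.

Lewis lung differs considerably between labs, so supply everyone from one bank, tested for mycoplasma and rodent pathogens. Specify the medium, serum lot and harvest confluence, with injection two or three passages after thawing. Use the same C57BL/6 substrain, sex and age, ideally eight to ten weeks old from one vendor. If partners must use their own colonies, have them run some vendor mice alongside initially. Record diet and room temperature, as both can affect growth.

Write down your current dose, volume and injection site, and resect within a narrow size window around your usual value, using one caliper formula. Count the three weeks from each mouse's surgery. Match anaesthesia and analgesia, particularly NSAID use, which can influence metastasis. Weigh every primary, and agree beforehand how to handle local regrowth and early euthanasia. A video helps, but watching each surgeon will catch more.

Make nodule count the shared primary endpoint, since it transfers better than imaging. Inflate and fix lungs identically, for example in Bouin's for 24 hours followed by 70 percent ethanol, and set rules for minimum size and merged nodules. Have one blinded reader count all the lungs, or circulate coded photographs if shipping is awkward. Record lung weight before inflation as a backup for confluent disease. If your imaging is bioluminescence, match luciferin dose, route, timing and regions of interest, report photons per second and circulate a light standard.

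For qualification, run about ten untreated mice per site, including yours, with acceptable incidence and median count set from your historical range. If a site misses, check primary weights and regrowth first. Absolute counts will still differ somewhat, so give every site its own randomised controls and compare treatment effects, using a negative binomial model with site as a factor.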